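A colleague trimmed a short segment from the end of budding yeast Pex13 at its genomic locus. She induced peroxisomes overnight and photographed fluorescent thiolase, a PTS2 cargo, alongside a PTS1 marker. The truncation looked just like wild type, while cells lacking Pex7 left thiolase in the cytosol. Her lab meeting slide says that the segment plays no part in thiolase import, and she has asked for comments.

Repeat the comparison with less Pex7 before keeping that sentence. Yeast can import normally with roughly a tenth of the usual amount, so a mutant could waste most of its carrier and still look healthy. The knockout establishes only that some Pex7 is needed.

Place a tetracycline-responsive riboswitch immediately before the PEX7 start codon in both backgrounds. Induce these and the original strains for 16 hours at 30 °C in rich medium with 2% glycerol, 0.1% oleate and 250 µM tetracycline. Verify similar depletion by blotting for a single C-terminal epitope shown to preserve function. These starting conditions have limited support, so ease repression if wild type falters. Compare peroxisome-to-cytosol ratios at both levels, looking for a thiolase deficit that emerges while PTS1 import holds.

Also look for stranded Pex7 at native expression. Clear lysates at 2,000g and measure the share pelleting at 20,000g. Mutant enrichment suggests failed return, particularly if it vanishes without Pex18 and Pex21 but largely survives loss of the PTS1 receptors. Meanwhile, the slide should say, "No defect was detected at native Pex7 levels."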